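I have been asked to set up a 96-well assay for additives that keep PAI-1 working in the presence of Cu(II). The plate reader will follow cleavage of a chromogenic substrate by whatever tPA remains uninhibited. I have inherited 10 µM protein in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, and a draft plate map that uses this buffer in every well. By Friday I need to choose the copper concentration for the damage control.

The ammonium sulfate that keeps PAI-1 active also makes it resistant to copper, whichever instrument reads the result. At 250 mM salt, I should expect to need over 1000 µM copper to halve activity in 30 minutes at 37 °C. At 100 mM, roughly 150 µM should do. The draft map could leave my damaged and undamaged wells looking almost alike, so changing the challenge buffer comes first.

I will leave the protein cold in its present buffer while I prepare the plate. Each well gets 30 µL of 17 mM MOPS containing CuSO₄, then 20 µL of stock to start the reaction. That makes 4 µM PAI-1 in 50 mM MOPS and 100 mM ammonium sulfate. Final copper will be zero or 5–1000 µM. Since copper acidifies the solutions, I will correct them in advance to give pH 7.4 at 37 °C.

After 30 minutes at that temperature, I will add a slight excess of tPA, let the complex form, and measure substrate cleavage. Copper might affect the readout, so every dose needs a matching tPA well without PAI-1. Inhibitory activity is then 1 − (rate with PAI-1 / rate without it), using blank-corrected rates. I will divide this by the value for copper-free PAI-1 incubated identically, since about a quarter of the activity disappears anyway. Plotting that fraction against log copper lets me interpolate at 0.2 for an 80% loss, which should need more than 150 µM.

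My expected midpoints come from sparse gel data, and I cannot assume that dilution fully restores sensitivity. The pilot will therefore include both salt concentrations. If the response is flat, I will check the final salt before adding copper. Then I will confirm the dose after the full cold hold, at the screening protein concentration, with fixed timing and any salt from the additives counted.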